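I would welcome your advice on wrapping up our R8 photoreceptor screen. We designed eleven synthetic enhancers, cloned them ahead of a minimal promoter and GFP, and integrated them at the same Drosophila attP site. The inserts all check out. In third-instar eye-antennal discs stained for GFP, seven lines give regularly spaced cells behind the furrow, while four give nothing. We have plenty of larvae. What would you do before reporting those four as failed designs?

Above all, stain those four lines for an independent R8 marker. Calling them failures assumes that their discs contain R8 cells. If those cells were never specified, were lost or switched fate, a good enhancer could produce nothing. Your matched site, correct inserts and seven expressing lines leave that possibility open.

1. Dissect about ten equally staged larvae per line. Include the expressing lines, which provide controls and let you confirm that their green cells are R8.

2. Apply guinea pig anti-Senseless and rabbit anti-GFP, followed by secondaries with well-separated spectra.

3. Find the R8 array behind the morphogenetic furrow. Position matters because Senseless also marks other sensory precursors. Collect stacks through the whole epithelium, score both channels, and compare R8 number, spacing and intensity with controls.

4. Assign each line an outcome. GFP in Senseless-positive R8 cells establishes activity. An intact array without GFP supports no detectable activity in third instar. Absence of both leaves the line inconclusive.

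5. Investigate any line missing both. Senseless in the antennal part of the same disc suggests that the stain worked, whereas a completely blank disc needs repeating. Then examine a second R8 marker such as Boss, a nuclear stain and a separately recovered transformant. Loss of Senseless does not by itself demonstrate cell death or implicate the enhancer, but it may reveal a harmful phenotype worth pursuing.

6. Report the three outcomes separately, with numbers of discs and larvae. Divide confirmed active lines by eleven, however many remain unresolved.

For a supported negative, I would write, "Senseless-positive R8 cells showed no detectable GFP." For an unresolved line, use, "Neither Senseless nor GFP was detected behind the furrow; R8 cells may be absent or altered, and enhancer activity could not be assessed." Anything you circulate before staining should say that the presence of R8 cells has not been checked.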